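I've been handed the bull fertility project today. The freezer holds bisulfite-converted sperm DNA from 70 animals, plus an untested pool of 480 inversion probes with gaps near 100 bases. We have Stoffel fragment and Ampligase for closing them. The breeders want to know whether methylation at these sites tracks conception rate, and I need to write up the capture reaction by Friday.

My instinct is to keep dNTPs above Km, but that could cost me inserts: quicker synthesis needn't help correct circles outcompete empty or chimeric ones. I'll begin at 5–50 nM and leave the fill for 16 hours at 50 °C. Not every lab finds this, so I'll check on bull DNA, crossing 5, 50 and 500 nM with 50 and 53 °C. After sequencing, I'll keep whichever insert-rich condition covers the most targets. I should also warn the breeders that this unbalanced pool may deliver only half its sites.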